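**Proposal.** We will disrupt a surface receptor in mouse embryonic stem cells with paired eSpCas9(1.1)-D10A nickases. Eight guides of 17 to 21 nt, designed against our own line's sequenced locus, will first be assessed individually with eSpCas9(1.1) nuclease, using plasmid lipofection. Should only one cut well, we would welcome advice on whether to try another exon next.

**Review.** Strain polymorphisms would be most people's first suspect, but you designed against your own line's sequence. My concern is that the qualifying test requires more than the task, which makes capable candidates look inactive. Immunologists meet this when T cells recognise normal cells yet make almost no cytokine, probably because that response needs stronger stimulation.

Your test requires each guide to get both strands cut, although it need only nick one beside a partner. You might abandon a perfectly good exon.

In human cells, weak nuclease guides, including lengthened or shortened ones, can pair well with the matching nickase. Check this in your line before redesigning, and preferably in place of the nuclease screen. Keep all eight, and transfect every opposite-strand, PAM-out pair within about 100 bp in triplicate, with single-guide and non-targeting controls. Score knockout around day 10. If every pair is weak, try ordinary or Sniper D10A before ordering new spacers.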